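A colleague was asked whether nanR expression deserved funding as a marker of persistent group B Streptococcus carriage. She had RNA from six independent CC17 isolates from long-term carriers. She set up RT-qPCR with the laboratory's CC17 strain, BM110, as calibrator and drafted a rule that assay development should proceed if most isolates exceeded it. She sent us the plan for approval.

Our review is that this rule would probably approve the marker even if nanR had nothing to do with persistence. About 90% of CC17 isolates have the restriction-modification system SagCOH1II, whose methylation upstream of nanR raises transcription. BM110 lacks it, which makes that strain both easy to transform and as low in nanR expression as a deletion mutant. Since 6 × 0.9 is 5.4, five or six ordinary isolates should exceed it anyway.

The funding decision needs isolates from persistent and transient colonization, matched for SagCOH1II status. She should screen for intact genes and confirm that positive isolates resist digestion by an enzyme blocked by that methylation. She should then set cDNA dilutions using one positive and one negative strain, include both in every run, and compare normalized expression with isolates as replicates.

Evidence from naturally negative CC17 strains is sparse, so she should check that any she finds cluster with BM110, and seek another cause if they do not. Only an association with persistence that survives the matching would support development.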